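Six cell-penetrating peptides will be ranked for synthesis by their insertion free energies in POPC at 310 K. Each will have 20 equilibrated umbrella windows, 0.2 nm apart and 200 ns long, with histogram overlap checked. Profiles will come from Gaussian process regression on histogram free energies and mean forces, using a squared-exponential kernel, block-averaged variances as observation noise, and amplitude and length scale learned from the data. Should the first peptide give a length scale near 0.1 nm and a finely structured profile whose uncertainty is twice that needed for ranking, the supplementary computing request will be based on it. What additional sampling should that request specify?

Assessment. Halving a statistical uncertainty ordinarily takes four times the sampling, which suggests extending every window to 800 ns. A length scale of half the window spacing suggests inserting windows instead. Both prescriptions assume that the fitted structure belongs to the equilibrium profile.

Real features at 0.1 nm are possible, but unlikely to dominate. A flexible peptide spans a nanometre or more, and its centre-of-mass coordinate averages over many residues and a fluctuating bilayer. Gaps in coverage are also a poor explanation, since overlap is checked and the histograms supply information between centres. Could the fit itself be creating the structure? Block variances describe sampling error alone, whereas residuals also contain kernel mismatch, numerical error and unmodelled correlations. With noise fixed at those variances, the regression must treat every excess as signal, which it can do by shortening its length scale. Windows then share little information, and uncertainty between them grows. Longer runs would shrink the variances while leaving the mismatch intact.

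The request should specify no additional sampling on this evidence. First refit the existing data, inferring one noise variance for histogram free energies and another for mean forces together with amplitude and length scale. A longer scale and fading ripples would implicate the fixed noise. Compare the result with a WHAM profile, and request time only for whatever shortfall in precision remains.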